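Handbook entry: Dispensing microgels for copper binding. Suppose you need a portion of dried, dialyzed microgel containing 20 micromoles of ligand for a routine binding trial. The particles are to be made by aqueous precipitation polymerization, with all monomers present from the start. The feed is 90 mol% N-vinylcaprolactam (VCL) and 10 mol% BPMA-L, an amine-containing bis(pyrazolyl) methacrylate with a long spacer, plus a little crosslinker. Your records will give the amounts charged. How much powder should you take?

Calculate the portion directly from the 10 mol% feed. Feed becomes misleading in this synthesis when the comonomer is a pyrazole methacrylamide with a short link between its pyrazoles and its polymerizable group. Such monomers build up to about double the intended share, and in the worst cases at 15 mol% they displace VCL altogether. BPMA-L is a long-spacer methacrylate, and its content in batch VCL microgels matches the feed from 5 to 15 mol%.

1. Take the ligand mole fraction as 0.10, because both your monomer pair and your loading fall within that established range.
2. Calculate the mean mass per mole of repeat units as 0.10M + 0.90 × 139.2, where M is the molar mass of BPMA-L and 139.2 is that of VCL. The small amount of crosslinker can be neglected for routine dosing.
3. Divide 0.10 by this mean to obtain moles of ligand per gram, since you will dispense by weight.
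4. Divide 0.000020 mol by that loading, weigh out the resulting mass and start the binding trial.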